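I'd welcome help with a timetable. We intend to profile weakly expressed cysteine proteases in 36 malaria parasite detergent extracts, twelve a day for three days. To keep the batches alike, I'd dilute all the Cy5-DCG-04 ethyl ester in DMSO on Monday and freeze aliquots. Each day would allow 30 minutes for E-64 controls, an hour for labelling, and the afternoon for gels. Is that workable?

The timetable has no slot for a job that living cells would normally do for you. When a reagent is sold as a permeant precursor, moving to a cell-free assay can leave you working with the precursor itself, whose specificity may be poorer.

Dilution in DMSO leaves your probe as the ester, and extracts may not cleave it efficiently. It can label far more bystanders than proteases, probably because the acid's carboxylate helps it sit correctly in the active site. You could finish with three beautifully consistent batches in which the weak targets are unreadable.

Begin each day by hydrolysing a fresh portion to the acid, at 100 µM in 10 mM NaOH and 10% DMSO for exactly one hour. Don't treat the week's supply on Monday, because prolonged base can harm both epoxide and dye. Start the E-64 preincubations halfway through, then add probe to 1 µM, which costs only 30 extra minutes daily. Reserve an earlier day to compare both forms with and without E-64, checking that the acid retains competed bands over less background.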